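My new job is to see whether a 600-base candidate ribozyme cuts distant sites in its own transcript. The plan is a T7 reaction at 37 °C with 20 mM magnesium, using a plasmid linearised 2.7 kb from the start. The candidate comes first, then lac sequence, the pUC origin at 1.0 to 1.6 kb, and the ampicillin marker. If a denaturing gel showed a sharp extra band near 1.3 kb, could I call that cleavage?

The long tail of this RNA is vector, which we are treating as though it could do nothing. But the enzyme has to read every base of it, and sequence kept for one purpose can happen to say "stop" to another machine. An RNA that was never finished looks much like one that was finished and then cut.

A 1.3 kb product beginning at the promoter would end within the origin. I could therefore credit an inactive candidate with activity. Cleavage should also leave a 1.4 kb partner, but the two might run together, so counting bands is a weak test.

So no, I couldn't. The pUC origin can itself halt roughly half of passing T7 polymerases. A terminator-like sequence is probably responsible, though the exact site isn't established, and an empty motif search wouldn't clear it. I'll treat 1.0 kb as this plasmid's limit. To keep a 2.7 kb substrate, I'll insert at least 1.7 kb of other DNA after the candidate and end the template ahead of the origin. Since that DNA could have stops too, I'll make a matching template without the candidate, and compare both DNase-treated products on a denaturing gel before assigning any band to cleavage.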